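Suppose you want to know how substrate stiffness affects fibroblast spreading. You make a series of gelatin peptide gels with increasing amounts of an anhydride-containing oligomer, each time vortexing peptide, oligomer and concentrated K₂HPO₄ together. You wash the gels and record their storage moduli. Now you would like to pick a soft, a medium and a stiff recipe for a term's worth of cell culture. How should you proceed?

Remake the gels before you choose. When concentrated phosphate hits the peptide, a precipitate appears, and any oligomer present starts locking that unevenness in. Your soft gel may simply be badly mixed, with neighbouring cells feeling different stiffnesses. Could you put the phosphate in last? The solid would still have to dissolve during the reaction. So give peptide and phosphate at least thirty seconds of thorough mixing by themselves, and longer if any haze remains. Once the liquid is clear, add oligomer, vortex for five seconds and pour. Choose your recipes from those gels' moduli.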